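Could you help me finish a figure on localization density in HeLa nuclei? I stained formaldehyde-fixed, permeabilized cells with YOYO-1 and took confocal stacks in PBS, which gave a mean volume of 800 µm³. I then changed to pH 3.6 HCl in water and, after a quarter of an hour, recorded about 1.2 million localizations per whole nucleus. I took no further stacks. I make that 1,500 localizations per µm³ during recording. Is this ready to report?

Your count and your volume describe different states of the nucleus. Sudden acidification contracts fixed nuclei by around 40% within ten minutes, however little salt is present.

First, recalculate density during recording as N/(0.6 × V). Your imaged volume becomes about 480 µm³ and your density about 2,500 per µm³. Label 1,500 as density relative to the PBS volume.

Second, repeat your exchange with stacks of the same nuclei on both sides of it. The 0.6 is only a starting estimate from one cell line, and rescaling cannot be trusted to recover fine structure.

Third, for any structural claim, record again with the acid generated slowly in the chamber. Seal stained, washed cells in fresh PBS plus 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Monitor a twin sample for three to five hours until it nears pH 3.7, and acquire when isolated flashes appear at about a fifth of the starting brightness. Expect much less distortion and more localizations. Measure those volumes directly, without the 0.6 correction.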